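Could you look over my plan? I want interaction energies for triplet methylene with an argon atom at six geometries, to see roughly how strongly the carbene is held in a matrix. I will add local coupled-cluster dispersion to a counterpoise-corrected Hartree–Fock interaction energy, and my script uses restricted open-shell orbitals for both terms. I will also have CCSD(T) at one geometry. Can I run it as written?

Most people would take both terms of this HFLD calculation from one restricted open-shell (ROHF) determinant, and here that is fine.

Only the dispersion step requires a restricted determinant, so the reference energy is a separate choice. That choice matters for halobenzene radical cations bound to water, where unrestricted Hartree–Fock (UHF) is more accurate on average by a few tenths of a kcal/mol or more. Methylene, however, is a small carbene. For small carbenes and radicals, UHF, ROHF and quasi-restricted references are about equally accurate on average, so you have no reason to expect a gain from rewriting the script.

At each geometry, subtract the ROHF energies of methylene and argon, each computed in the full basis of the complex, from the ROHF energy of the complex. Then add the dispersion. Compare the total with your CCSD(T) point, making sure that value is converged, since HFLD omits nondispersive correlation and triples whichever reference you use.

Keep the ROHF reference and run the script as written.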